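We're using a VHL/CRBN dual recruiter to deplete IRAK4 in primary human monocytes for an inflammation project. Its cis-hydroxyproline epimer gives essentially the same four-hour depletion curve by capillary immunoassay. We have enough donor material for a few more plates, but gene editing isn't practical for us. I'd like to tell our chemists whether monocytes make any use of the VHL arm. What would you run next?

Spend those plates on the parent with and without VHL blockade. The matching curves cannot answer your chemists, because the epimer might reach higher levels in monocytes and recover the missing activity through CRBN.

Pretreat cells from each donor with vehicle or 20 µM VH298, which stands in for a knockout. Verify that this stops a known VHL-only degrader. Then titrate the parent and sample IRAK4 at several times. Fit the fraction left to F(t) = 1 − Dmax × (1 − exp(−λt)), and compare potency and the plateau of λ across doses, ignoring any hook region. Slower or less potent degradation under blockade means VHL contributes. If both are unchanged, it brings no detectable benefit in these cells.

To examine exposure, obtain live and lysed CRBN tracer IC50 values for both compounds, bracketing four hours. A smaller live/lysed ratio for the epimer, with equal lysed values, suggests better availability. This behavior is not widely documented, and if you need a surrogate reporter line, its uptake may differ from that of monocytes.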